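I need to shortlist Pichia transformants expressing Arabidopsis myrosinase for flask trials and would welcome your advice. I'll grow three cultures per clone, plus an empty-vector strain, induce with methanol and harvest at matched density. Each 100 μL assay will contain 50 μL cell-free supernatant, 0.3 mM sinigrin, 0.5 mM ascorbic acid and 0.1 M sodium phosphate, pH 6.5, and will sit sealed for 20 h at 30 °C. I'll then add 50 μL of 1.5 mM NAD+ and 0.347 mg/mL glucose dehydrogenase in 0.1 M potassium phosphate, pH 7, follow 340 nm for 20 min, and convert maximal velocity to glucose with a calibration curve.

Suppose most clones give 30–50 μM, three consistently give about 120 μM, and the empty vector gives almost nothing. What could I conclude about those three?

The obvious reading is that those three clones put more active myrosinase into the medium. Hydrolysis releases one glucose per sinigrin, and they yield roughly 2.4 to 4 times as much as the rest, consistently and at matched cell density.

The main thing that could undo this is the long incubation. A single reading at 20 hours is not an initial rate, and if the reactions ran to completion, good and mediocre clones would look alike. However, 0.3 mM sinigrin can yield 300 μM glucose, so 120 μM represents about 40% conversion, or 60% if your figure refers to the final 150 μL. Either way, substrate remains. Any slowing as it is used up affects the best clones most, so it would narrow the gap and could not create it. If the reaction were first order in sinigrin, 40% conversion against 10–17% would correspond to roughly three to five times the activity.

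The glucose could also, in principle, come from the medium or from a host glycosidase, or something else in the supernatant could reduce NAD+. The empty-vector strain shares all those possibilities, along with any spontaneous breakdown of sinigrin, and it gives almost nothing. The detection step is also suitable, because these glucose concentrations are well below the millimolar Km typical of glucose dehydrogenase. Velocity should therefore be nearly proportional to glucose, as your calibration curve will show.

The straightforward reading holds. Those three give the most extracellular myrosinase activity for a given cell density under your screening conditions, by roughly threefold or somewhat more. Whether that comes from gene copy number or more efficient secretion does not affect the shortlist. Take all three into flask trials, ideally with one typical clone as a benchmark.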